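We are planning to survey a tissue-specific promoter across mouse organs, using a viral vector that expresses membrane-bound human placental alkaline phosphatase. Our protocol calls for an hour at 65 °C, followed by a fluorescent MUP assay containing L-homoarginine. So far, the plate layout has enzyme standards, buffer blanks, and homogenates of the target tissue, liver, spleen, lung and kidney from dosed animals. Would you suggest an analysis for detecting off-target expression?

Your most valuable addition is a group of several vehicle-treated mice, with every organ processed identically. Your layout assumes that heat and inhibitor leave only reporter, but mouse kidney can remain highly active without vector. Neither a blank nor a quiet spleen will expose this, and your promoter could falsely appear leaky. Evidence is limited, mainly to male C57BL/6 mice, so establish the level in your own animals.

1. At harvest, fix part of each organ for histochemistry, including vehicle samples and a known positive tissue.
2. Use your standards to turn slopes into enzyme per milligram of protein.
3. Estimate the treated-minus-vehicle difference organ by organ, with confidence intervals. Noisy background may hide weak expression.
4. Presume that high kidney activity is endogenous unless it exceeds vehicle and is corroborated by staining or reporter transcripts. If it matches vehicle and nothing stains, omit it from specificity comparisons, stating your reason.
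5. Test silent organs for vector genomes by qPCR, because the promoter is untested wherever delivery failed.

Take signals seriously in any organ whose vehicle controls are low.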